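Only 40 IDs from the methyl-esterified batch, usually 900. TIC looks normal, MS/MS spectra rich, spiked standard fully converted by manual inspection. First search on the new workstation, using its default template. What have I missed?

Most likely the default template doesn't include the methyl esters. Rich spectra and a converted standard suggest good data, but essentially every peptide is now heavier than the search expects.

1. Add +14.01565 Da as a fixed modification on Asp, Glu and the peptide C-terminus. The terminus is easily forgotten, and must apply to any residue at the peptide level, not just the protein C-terminus. If you used deuterated methanol, the shift is +17.0345 Da.

2. Check the other defaults against your old parameter file. Templates usually assume trypsin, so choose unspecific cleavage if these are undigested peptides. Confirm the species database, mass tolerances and fragmentation type, remove fixed carbamidomethylation if you didn't alkylate, and restore phosphorylation or anything else you normally include.

3. If IDs recover only partly, consider incomplete conversion or side reactions, since the standard may esterify more easily than the sample. Search one file with the esters variable, and allow +15.000 Da on Asn and Gln, whose amides can become methyl esters in acidic methanol. Many unconverted sites would point to moisture or later hydrolysis, so use drier samples and fresh anhydrous reagent next time, and keep everything acidic afterwards.

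The quickest check is to see whether the search found your spiked standard, then rerun one file with the ester settings corrected. Alongside it, search an old file that gave about 900 IDs on the new workstation, with the modifications appropriate to that sample. If that also fails, the problem lies in the other settings, file conversion or installation. If it passes, concentrate on this batch's modifications.

Should the count stay low, run an open search in something like MSFragger. Shifts at multiples of 14.016 Da confirm unaccounted esters, while a consistent ppm offset suggests calibration. I wouldn't remake or reinject anything yet. Once it works, save the settings as a named ester template so the next batch doesn't inherit the defaults.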